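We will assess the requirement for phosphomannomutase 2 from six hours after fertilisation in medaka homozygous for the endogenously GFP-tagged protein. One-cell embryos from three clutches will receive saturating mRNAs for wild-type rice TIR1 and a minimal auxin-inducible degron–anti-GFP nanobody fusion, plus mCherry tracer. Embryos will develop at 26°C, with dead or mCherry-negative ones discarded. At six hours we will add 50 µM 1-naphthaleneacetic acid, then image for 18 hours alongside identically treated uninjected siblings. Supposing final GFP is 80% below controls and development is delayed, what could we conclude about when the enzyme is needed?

Assigning the effect to the period after six hours assumes that injected embryos and their siblings have equal amounts of enzyme until auxin is added. Only the injected embryos, however, contain TIR1 and the degron–nanobody. Wild-type rice TIR1 has appreciable activity without added auxin, and saturating expression favours that activity. The mRNAs begin translation during early cleavage, leaving several hours in which the nanobody can bind maternally supplied GFP-tagged enzyme and deliver it for degradation.

The leak need not be fast to matter. As a rough illustration, a basal half-life of six hours acting for four hours would remove over a third of the enzyme before induction. Continued to 24 hours, it could produce a loss of the supposed size with no contribution from auxin, depending on resynthesis. Substantial basal loss is likely with this combination, and the final GFP value cannot distinguish it from induced loss. Uninjected siblings control for auxin exposure, but they cannot cancel an effect that requires the injected components.

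Those siblings also escape injection, a heavy mRNA load and nanobody binding. Injection and excess mRNA can themselves slow development, and discarding dead or mCherry-negative embryos does not remove that sublethal burden. A modest delay could therefore arise without enzyme depletion.

The result would show that the injected system lowers tagged phosphomannomutase 2 and is accompanied by delay, but it would not establish a requirement from six hours onward. Depletion probably starts earlier, so the delay could reflect an earlier need, a later one or both. Injected siblings without auxin are needed, with GFP measured before six hours and throughout imaging, together with injected, auxin-treated untagged embryos to test toxicity. If GFP falls without auxin, lower mRNA doses or TIR1(F74G) with 5-phenyl-indole-3-acetic acid should be used, with normal GFP confirmed at induction before any timing claim is made.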